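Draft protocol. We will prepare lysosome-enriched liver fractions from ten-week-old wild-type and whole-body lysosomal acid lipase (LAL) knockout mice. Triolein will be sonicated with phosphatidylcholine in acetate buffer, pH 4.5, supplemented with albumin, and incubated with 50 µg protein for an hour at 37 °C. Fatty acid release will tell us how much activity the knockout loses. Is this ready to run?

Comments. The draft replaces the mixed surface on which an enzyme normally works with one built from a single phospholipid. Proteins often depend on their surroundings for contacts or shape, and underperform without them. Purified trimers of the synaptic protein gephyrin, for example, form no stable complex with their partner collybistin in plain buffer, but do with brain lipids.

Here the missing support is negative charge, which LAL is known to need and other liver acid lipases do not. The wild-type rate will be too low, so knockouts may show roughly 100% of it, and LAL would seem dispensable.

Phosphatidylcholine alone suits the study of those other lipases. To reveal LAL deficiency, revise as follows.

1. Emulsify 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate.
2. Pilot both emulsions on both genotypes, with and without the LAL inhibitor Lalistat 2 at 20 µM. The charged lipids should widen the genotype gap.
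3. Report LAL activity as the vehicle rate minus the inhibited rate.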